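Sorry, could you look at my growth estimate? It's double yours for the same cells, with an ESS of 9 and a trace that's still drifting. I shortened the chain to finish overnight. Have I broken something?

You almost certainly haven't broken anything. An ESS of 9 with a drifting trace means the chain hasn't converged, so the factor of two doesn't mean anything yet.

Resume from the saved state if you have one, or restart at the original length with checkpointing on. Run a second chain with a different seed alongside it. Discard all the drift as burn-in, even if that's more than the usual 10%, and trust the estimate once both traces are flat and overlapping, with ESS above 200 for growth and the posterior.

If it settles and is still double mine, send me your configuration file and we'll compare sampling fraction, time units and priors. For overnight tests, use a random subset of cells and lower the sampling fraction to match.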